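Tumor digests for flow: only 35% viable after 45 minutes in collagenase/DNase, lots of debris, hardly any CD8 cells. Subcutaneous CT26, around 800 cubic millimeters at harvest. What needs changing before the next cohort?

My best bet is necrosis, which is common in CT26 at that size, with digestion adding losses.

1. Harvest at 300 to 500 cubic millimeters, trim necrotic tissue and keep samples cold until digestion.
2. Mince finely and digest for 25 to 30 minutes at 37°C in RPMI with 1 mg/mL collagenase IV or D and 0.1 mg/mL DNase. Avoid dispase, which can cleave CD8. Quench cold and strain at 70 microns.
3. Judge viability within CD45-positive cells, since dead tumor cells can swamp healthy lymphocytes. If debris persists, use 40/80% Percoll or CD45 beads.

Pilot one tumor first, comparing mechanical dissociation with digestion, alongside digested and undigested spleen. Poor viability in both tumor preparations implicates necrosis, while CD8 loss in digested spleen implicates the enzyme, so change lots.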